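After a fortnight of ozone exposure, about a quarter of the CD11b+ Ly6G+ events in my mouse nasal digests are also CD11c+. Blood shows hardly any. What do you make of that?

Most likely they are neutrophils that have upregulated CD11c after entering the injured mucosa. This happens in inflamed tissues, and their scarcity in blood fits a local change. CD11c alone doesn't make them dendritic cells or establish a distinct function.

The main alternatives are neutrophils stuck to or engulfed by macrophages, and autofluorescence or spillover. In your existing files, tighten the live singlet gate and backgate the population. Real neutrophils should have the usual scatter and bright Ly6G, whereas larger, autofluorescent events suggest macrophage involvement.

Next time, include Fc block, a CD11c fluorescence-minus-one control on exposed nasal tissue, and CD64, MHC II and Siglec-F. Siglec-F is particularly worth having, because nasal neutrophils can express it and get discarded as eosinophils. Run air controls alongside, with absolute counts, since the population may also be present in healthy noses. Putting blood cells through the same digestion will test for a processing effect, and intravenous anti-CD45 three minutes before collection will show whether the cells are extravascular.

The most decisive check is to sort them for a cytospin. Single cells with ring-shaped or segmented nuclei would settle their identity. If that holds and ozone increases their numbers, compare CD11c-positive and negative neutrophils from the same noses for oxidative burst and gene expression, and see whether they persist after a week in clean air.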